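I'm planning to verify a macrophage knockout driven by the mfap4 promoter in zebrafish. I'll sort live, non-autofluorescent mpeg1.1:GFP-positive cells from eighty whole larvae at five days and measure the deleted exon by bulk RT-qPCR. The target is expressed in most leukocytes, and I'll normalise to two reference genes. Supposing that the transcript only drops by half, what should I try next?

Best answer: Your assay assumes that everything carrying the sorting marker is the cell you targeted. A marker's range is often wider than its reputation, and a pooled measurement blends in whatever else it catches. Astrocyte preparations from juvenile mice pick up myelin-lineage RNA this way, probably because the capture antibody binds both kinds of cell.

Green cells outside your driver's reach would keep their intact transcript. You would underestimate the knockout, and might rebuild a line that already works.

Whole-larva mpeg1.1:GFP sorts do contain metaphocytes, dendritic-like cells, NK-like cells and neutrophils, even at five days. They really express mpeg1.1, so GFP and autofluorescence gates can't tell you which cells are macrophages. Settle that independently first. Add a red mfap4 reporter, and sort double-positive and GFP-only cells from knockouts and controls. Check that epcam, flt3, eomesa and mpx are depleted in double-positives, and look for missed macrophages in the GFP-only fraction. Then remeasure the exon in the validated population.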